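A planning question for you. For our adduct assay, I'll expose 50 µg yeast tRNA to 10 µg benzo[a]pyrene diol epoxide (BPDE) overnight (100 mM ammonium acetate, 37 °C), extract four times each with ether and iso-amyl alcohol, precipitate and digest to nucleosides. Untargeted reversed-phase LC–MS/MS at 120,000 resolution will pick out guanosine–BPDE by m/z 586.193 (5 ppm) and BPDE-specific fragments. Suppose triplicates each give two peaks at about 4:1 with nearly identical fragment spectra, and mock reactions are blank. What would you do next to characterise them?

Two peaks are chemically reasonable here. BPDE reacts mainly at guanine's N2 position, and the epoxide can open to give cis or trans products. Racemic anti-BPDE can therefore give four guanosine diastereomers, which may separate on reversed phase while fragmenting almost identically.

A tRNA digest contains many modified nucleosides, so it is fair to ask whether either peak is something else. An impostor would have to depend on BPDE treatment, match within 5 ppm and give nearly the same fragments. Adducts of methylguanosine, adenosine and inosine fall near m/z 600, 570 and 571, and residual tetrols are much lighter, so the obvious candidates fail. An incompletely digested adducted dinucleotide could fragment in the source to give 586.193, but that is less likely than ordinary stereoisomers, and your full scans would show a heavier coeluting precursor. Your existing spectra should also show ribose loss to about 454 and perhaps protonated guanine at 152, alongside the BPDE ions at 303, 285 and 257.

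I would treat the peaks as probable diastereomers of N2-guanosine–BPDE and make reference adducts next. React pure guanosine with the same BPDE, or use GMP and then dephosphorylate it, and compare retention times and spectra before co-injecting with the digest. Matching both peaks would confirm their guanosine origin, although the ratio needn't be 4:1, because RNA structure affects which isomers form. A shallower gradient will show whether either peak hides another isomer. To assign configurations, use stereochemically defined standards, or scale up the reference reaction with single BPDE enantiomers and examine the isolated products by circular dichroism and NMR. The major peak is plausibly a trans adduct, but neither its abundance nor further MS/MS will establish that. Meanwhile, report them as isomers 1 and 2, integrated separately and summed for the assay.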